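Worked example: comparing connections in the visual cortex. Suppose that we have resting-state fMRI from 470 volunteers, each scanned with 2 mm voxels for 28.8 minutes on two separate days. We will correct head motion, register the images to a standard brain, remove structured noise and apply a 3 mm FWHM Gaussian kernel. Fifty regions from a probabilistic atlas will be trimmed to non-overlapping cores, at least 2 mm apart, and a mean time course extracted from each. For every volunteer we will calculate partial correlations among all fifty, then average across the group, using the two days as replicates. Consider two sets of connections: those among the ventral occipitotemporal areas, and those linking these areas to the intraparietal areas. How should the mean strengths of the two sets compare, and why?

I begin with what partial correlation measures: the coupling left between two regions after accounting for the other forty-eight. Ventral occipitotemporal areas are densely interconnected and share object and scene processing. Much of what they share with intraparietal areas is common visual input or passes through intermediate regions, and so gets removed.

If I ended up wrong despite excellent agreement between days, I would suspect signal leakage between neighbours, because it would repeat on both days and favour the ventral pairs. A 3 mm kernel has a standard deviation of about 1.3 mm. With a 2 mm gap, the nearest voxel centres are about 4 mm apart, where smoothing induces a noise correlation of roughly 0.1, falling to almost nothing by 6 mm. Averaging whole cores dilutes that edge effect. Imperfect atlas alignment adds some mixing, but again mainly between immediate neighbours. To create the whole difference, these effects would have to rival the strong genuine coupling between adjacent visual areas. Some inflation is likely, but that much is not.

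Weaker ventral signal near air-filled bone could work the other way, although it would have to be severe across most of these regions to erase the contrast.

I therefore expect the mean within-ventral connection to be clearly stronger on both days, positive and led by neighbouring and left-right homologous pairs, with the ventral-intraparietal mean near zero. This reflects dense local wiring and the relative segregation of ventral and dorsal streams, without implying that they never communicate.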